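A microbiologist would naturally assume that if indole shields normal Pseudomonas from an antibiotic but fails to shield a mutant, the missing gene is essential for protection. Yet another indole concentration may work, possibly because the mutation shifts a balance between defence and stress.

A gene-finding program can be misjudged too. Training it on genes with long stretches of neighbouring DNA can, for unknown reasons, depress its accuracy while leaving a rival unharmed. Both verdicts confuse a poorly matched setting with an inherent defect.

**Worked case**

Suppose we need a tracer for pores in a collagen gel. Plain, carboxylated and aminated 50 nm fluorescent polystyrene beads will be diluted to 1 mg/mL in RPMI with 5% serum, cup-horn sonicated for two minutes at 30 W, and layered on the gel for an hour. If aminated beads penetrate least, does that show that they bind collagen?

One sonication setting is being applied across surfaces, as one concentration was across strains and one length across programs. Should it enlarge one tracer by clustering, sieving could be mistaken for binding.

This treatment in fact aggregates aminated beads, although it suits the other two. The medium does not make that inevitable, because vortexed aminated beads remain mostly single at first, with almost no zeta potential. Compare an unsonicated aliquot with a sonicated one by light scattering, and omit sonication if it alone broadens the distribution. Confirm mostly single beads by electron microscopy, then measure penetration with fresh, equally dispersed suspensions before inferring binding.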